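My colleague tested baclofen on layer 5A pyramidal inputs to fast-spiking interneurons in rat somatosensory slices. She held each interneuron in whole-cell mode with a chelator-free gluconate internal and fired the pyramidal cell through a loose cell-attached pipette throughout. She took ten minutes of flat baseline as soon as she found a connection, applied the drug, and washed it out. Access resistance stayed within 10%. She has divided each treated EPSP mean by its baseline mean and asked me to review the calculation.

An early baseline is a concern at this connection when the pyramidal cell is recorded in whole-cell mode. Dialysis then appears to raise release probability, nearly doubling EPSPs over 20–30 minutes and reducing failures and paired-pulse ratio. That growth can hide a drug's inhibition. It does not occur at the matching layer 2/3 connection, and its source is located by replacing one partner at a time.

Her pyramidal cells, however, were stimulated through a loose cell-attached pipette. Their membranes were never ruptured, so they were not dialysed. She has no reason to add a 30-minute wait or to replace partners, and her flat baselines and steady access support the ordinary analysis.

I told her to go ahead. For each connection, percentage inhibition is 100 × (1 − treated mean / baseline mean), with failures included in both means. She should count only sweeps in which the pyramidal cell fired, summarise across connections with a confidence interval, and show washout alongside. Her first ten minutes are a suitable reference.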